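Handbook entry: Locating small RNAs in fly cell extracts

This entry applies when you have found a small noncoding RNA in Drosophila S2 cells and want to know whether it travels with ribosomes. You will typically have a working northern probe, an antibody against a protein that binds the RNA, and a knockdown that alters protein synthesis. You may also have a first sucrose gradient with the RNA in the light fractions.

Most people begin with a native gradient, then perhaps add a trace of formaldehyde. Native conditions suffice for stable complexes, but fragile ones can come apart under either treatment while the polysomes look perfect. Retaining them can take about 2% formaldehyde.

1. Spin native lysate for about 16 hours to resolve light particles. If the RNA has separated from its partner, suspect dissociation.
2. Prepare two 80% confluent 15 cm dishes per dose. Add 100 µg/mL cycloheximide for 5 minutes and maintain it throughout to limit runoff.
3. Rock for 10 minutes at room temperature in serum-free medium with 0, 0.5, 1, 2 or 3% methanol-free formaldehyde. **This series matters most**, because underfixed RNA looks free and the dose is not established for fly cells.
4. Quench with glycine at 100 mM. Promptly collect and wash in cold PBS.
5. Lyse in 0.5 mL of 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl with DTT and inhibitors, adding 0.5% each of Triton X-100 and deoxycholate.
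6. Sonicate on ice with a microtip, five times for 10 seconds at roughly 30% output. Fixed cells need this, and their polysomes withstand it.
7. Remove debris with a cold 10-minute microcentrifuge spin and a 0.45 µm filter. Separate on 10–50% sucrose.
8. To release RNA for purification, combine 400 µL of fraction with 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT. Shake with 0.4 mg proteinase K for an hour each at 42°C and 55°C. Heat separate immunoblot aliquots at 95°C for 15 minutes.
9. Locate subunits by rRNA, then divide target signal at 40S and heavier by its total. Adopt the dose where this plateaus, or the highest that lyses efficiently. Broad peaks alone are no reason to retreat.
10. Because fixation can trap bystanders, verify that the partner follows the RNA and eIF3 remains concentrated at 40S. Probe an unrelated small RNA too.
11. Confirm by blotting unfixed pulldowns of aptamer-tagged RNA and aptamer alone for ribosomal proteins. Report comigration only.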